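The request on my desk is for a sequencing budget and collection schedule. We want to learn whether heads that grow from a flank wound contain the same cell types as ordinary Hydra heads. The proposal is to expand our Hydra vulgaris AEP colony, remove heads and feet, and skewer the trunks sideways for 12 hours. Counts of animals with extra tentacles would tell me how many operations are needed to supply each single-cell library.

I must first move the project to Basel or 105, including the ordinary heads used for comparison. Both form ectopic oral structures after this surgery. AEP induces Wnt genes as they do, but builds no such structures, so expanding it would give me nothing to dissect.

I will order 105, impale a first batch with 0.3 mm line immediately after trimming, withdraw it at 12 hours, and score ectopic tentacles on day four. Then I will divide the outgrowths needed by the yield per operated animal and budget for that many operations.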